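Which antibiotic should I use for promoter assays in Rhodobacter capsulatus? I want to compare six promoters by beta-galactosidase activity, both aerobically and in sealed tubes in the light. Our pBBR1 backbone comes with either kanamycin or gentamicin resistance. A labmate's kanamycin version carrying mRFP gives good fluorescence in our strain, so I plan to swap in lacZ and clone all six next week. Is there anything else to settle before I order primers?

Best answer: Test one lacZ construct with each marker first, because success with mRFP may not survive a change of cargo. A culture can grow in antibiotic and produce signal while most cells apparently lack the plasmid.

In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP as well as gentamicin does, yet can leave less than one plasmid per chromosome with lacZ cargo or an RSF1010 origin. Gentamicin at 300 µg/mL is the default there. That advice rests on limited evidence from one strain, so your species needs its own comparison and doses. Steps 1 and 3 matter most.

1. Expose wild type to each antibiotic under assay conditions and record when growth stops. Plate the cells without antibiotic and allow ten days for survivors. Favor fast, irreversible arrest.
2. Build the exact origin, marker and cargo combinations you might use. Put a terminator between marker and reporter, or reverse the marker cassette, so that read-through cannot pass for promoter activity.
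3. Extract total DNA at mid-exponential phase from independent transformants. Run qPCR for the marker and a confirmed single-copy chromosomal gene, using standard curves with 90–110% efficiency. Divide marker copies by chromosomal gene copies. A ratio below one means poor maintenance.
4. Check revived stocks too. If you return to fluorescent reporters, count dark cells by flow cytometry, since averages conceal them.
5. Repeat in the sealed, illuminated tubes, where copy number may differ. Your enzyme assay suits those cultures, whereas mRFP needs oxygen.

If maintenance is poor, change the marker before raising the dose, which may only slow growth. Integration is another option. If kanamycin passes with lacZ in both growth modes, go ahead and clone all six with it.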